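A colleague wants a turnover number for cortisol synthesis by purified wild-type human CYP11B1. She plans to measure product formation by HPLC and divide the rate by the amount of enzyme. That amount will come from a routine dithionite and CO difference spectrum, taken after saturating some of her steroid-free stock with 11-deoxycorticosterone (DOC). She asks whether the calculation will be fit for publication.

The denominator needs attention. DOC-saturated CYP11B1 is only partly reduced by dithionite, and the assay can undercount it, inflating turnover. She should replace DOC with 5 mM Cymal-5, add dithionite and then CO, and inspect absolute spectra, keeping this detergent out of her rate measurements. Separately, unreduced enzyme with 400 µM DOC gives an estimate in µM as A393 / 0.096 (1 cm path). If conversion to the 448 nm form is complete, without inactive P420, and the values agree, she should divide by the CO value. If not, she should use the A393 estimate.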